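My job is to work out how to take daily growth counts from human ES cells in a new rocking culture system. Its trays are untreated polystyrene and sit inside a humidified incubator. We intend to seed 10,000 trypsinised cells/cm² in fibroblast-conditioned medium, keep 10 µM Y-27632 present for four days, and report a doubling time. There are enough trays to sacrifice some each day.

Evaporation from moving liquid shouldn't distort the counts much in a humidified incubator. Drawing an aliquot would be easiest, but that assumes I know where the cells are while a drug is altering their adhesion. Whenever a treatment can shift a population between liquid and wall, sampling one compartment confuses relocation with growth or death.

Here the drug is the ROCK inhibitor and the wall is the tray floor. If cells settle there, aliquots will undercount them, and I could report that the rocker kills a culture that is actually expanding.

In still dishes, this density, medium and dose make human ES cells attach to untreated polystyrene and self-renew mostly separately. Their myosin II-dependent junctions weaken, and the medium probably supplies attachment factors. Rocking might prevent attachment or bring cells together, so I can only suspect the same outcome here.

I'll start with rocked and stationary trays side by side, and inspect their floors on days 2 and 3. At each count I'll collect the liquid and a rinse, trypsinise the surface separately, and count viable cells in both fractions, dissociating any aggregates first. The doubling time will come from their sum. I'll move to aliquots only if the rocked floors stay essentially bare. If they don't and we need suspension, I'll test mTeSR with the same inhibitor dose, which gives no attachment in still dishes.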